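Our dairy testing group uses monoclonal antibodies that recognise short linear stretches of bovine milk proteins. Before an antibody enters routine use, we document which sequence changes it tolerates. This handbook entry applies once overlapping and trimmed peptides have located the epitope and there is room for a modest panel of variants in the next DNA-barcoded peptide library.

1. Check that the parent lacks cysteine and the buffer is nonreducing, because the expectation below is not established otherwise.
2. Mark every cysteine substitution as a probable loss, including distant ones. A lone cysteine tends to weaken enrichment in PepSeq, so do not count on bivalent dimers to strengthen it.
3. Place each chosen replacement at several flanking sites, and run triplicates with wild type and plenty of nonbinders. Repetition across sites separates amino acid effects from position effects.
4. Divide each flanking cysteine variant's Z by wild-type Z and take the median. Few antibodies have been examined for this effect, so yours needs its own estimate.
5. Plot the same ratios for the other flanking replacements. Expect sizeable rises and falls with no dependable pattern by amino acid. This spread shows how far scores move while the epitope remains intact.
6. Record a position as critical only if most replacements abolish binding, and check that it lies within the trimmed epitope. Treating every drop as a contact, especially a drop with cysteine alone, overstates what the antibody requires.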